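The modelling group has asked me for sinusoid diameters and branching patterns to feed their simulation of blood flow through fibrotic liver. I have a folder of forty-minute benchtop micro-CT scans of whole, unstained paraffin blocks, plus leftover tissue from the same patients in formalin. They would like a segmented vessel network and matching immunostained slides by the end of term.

These are short scans of bulky wax blocks, so segmentation could trace noise. Paraffin can resolve cells, but laboratories differ and liver is tricky. I'll first scan narrow cores for longer, with drift correction and phase retrieval, checking against their histology.

If contrast remains poor, fixed, unstained leftovers go through acetic acid, PBS, ultrapure water, ethanol, snap-freezing and freeze-drying. I'll scan the air-filled channels, then rehydrate and embed for H&E and immunostaining.

Branching should largely survive, but lengths may shrink to two-thirds (about 30% by volume). Diameters remain unvalidated, so I'll measure shrinkage before anyone simulates flow.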